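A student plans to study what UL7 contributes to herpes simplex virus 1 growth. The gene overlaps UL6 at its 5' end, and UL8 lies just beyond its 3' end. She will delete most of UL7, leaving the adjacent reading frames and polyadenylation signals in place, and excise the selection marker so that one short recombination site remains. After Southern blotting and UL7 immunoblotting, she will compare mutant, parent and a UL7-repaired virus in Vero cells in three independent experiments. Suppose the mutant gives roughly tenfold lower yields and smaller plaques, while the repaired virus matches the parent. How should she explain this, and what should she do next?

The repaired virus shows that the defect comes from the engineered region, making a distant accidental mutation very unlikely. If attributing it to UL7 nevertheless proved wrong, the likeliest cause would be an effect on a neighbour. Repair would reverse that too, and neither the Southern blot nor the UL7 immunoblot would reveal it.

Both neighbours matter, since UL6 encodes the capsid portal and UL8 is part of the helicase-primase. UL6 transcripts run through UL7 to a shared polyadenylation signal, so the deletion changes their untranslated tail. To explain a tenfold loss of yield, however, it would probably have to reduce UL6 or UL8 protein severalfold. Their reading frames and polyadenylation signals are intact, their promoters lie away from the deletion, and no marker cassette remains to interfere with transcription. A short recombination site is unlikely to do that much damage.

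The best explanation is therefore that UL7 is not essential in Vero cells but is needed for efficient growth. Smaller plaques could follow from the lower yield and do not alone establish a separate defect in spread. Next, she should confirm the assignment by comparing UL6 and UL8 expression across the three viruses and supplying UL7 in trans, expecting normal neighbours and restored growth. She can then locate the impaired step by measuring viral DNA, capsid formation, envelopment, and cell-associated versus released infectivity.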